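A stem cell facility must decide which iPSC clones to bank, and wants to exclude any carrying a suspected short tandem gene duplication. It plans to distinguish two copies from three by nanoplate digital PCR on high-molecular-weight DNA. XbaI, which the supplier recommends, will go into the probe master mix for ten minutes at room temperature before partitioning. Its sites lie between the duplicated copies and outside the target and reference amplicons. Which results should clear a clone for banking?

Most people would first calculate twice the target-to-reference concentration ratio and clear every clone that comes out near two.

**1. What does that rule assume, and why question it?**

It assumes that XbaI separates the copies before partitioning. Two copies on one fragment enter one partition and count once, so a three-copy clone could read close to two.

A supplier's recommendation does not guarantee cutting. In QX200 EvaGreen Supermix, about 5 U of HindIII-HF or BamHI-HF leaves human DNA mostly intact after 15 minutes at room temperature, while ScaI-HF cuts it. XbaI in a nanoplate probe mix is a different combination and could well work, but the facility should see it do so before banking on the result.

**2. How should the facility find out?**

Put about 140 ng of intact genomic DNA into 22 µL of the actual probe mix at 1×, with XbaI at the planned concentration. Leave it for ten minutes at room temperature. Prepare two controls with the same DNA, one without enzyme and one digested in XbaI's own buffer. Run all three on an agarose gel.

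Uncut DNA stays near the top, while digested DNA forms a smear. The lane containing the PCR mix is the deciding one. The buffer digest shows that the enzyme is active and what success looks like, but cannot establish what happens during plate setup.

**3. What follows from the gel?**

If the test lane matches the digested control, keep XbaI and proceed. If it matches the uncut control, choose another enzyme that cuts between the copies and spares both amplicons, then repeat the gel. Check any revised reaction by digital PCR with blanks and a fresh standard.

Clear a clone of this duplication only when it reads near two under conditions that have passed the gel.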